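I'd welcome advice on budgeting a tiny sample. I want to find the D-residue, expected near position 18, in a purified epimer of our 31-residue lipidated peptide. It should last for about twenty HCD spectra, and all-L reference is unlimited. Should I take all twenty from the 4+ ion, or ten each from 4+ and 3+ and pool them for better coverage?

Pooling assumes that both conditions report the difference you want. Coverage can't tell you that, and averaging an informative condition with an uninformative one tends to dilute the contrast.

In your peptide, 3+ is the uninformative one. However complete its ladder, it doesn't locate the D-residue, and why is still unknown. Splitting would halve your useful replicates and could leave a real marker below significance.

Spend all twenty on 4+, at 20% normalised collision energy, and treat the reference identically. After dividing by total matched intensity, look for the doubly charged y ion with the strongest significant increase. This marker appears only for central sites, at a cleavage one or two bonds or so towards the C-terminus. If position 18 is right, expect y13 or y12, and quote a window of about three residues.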